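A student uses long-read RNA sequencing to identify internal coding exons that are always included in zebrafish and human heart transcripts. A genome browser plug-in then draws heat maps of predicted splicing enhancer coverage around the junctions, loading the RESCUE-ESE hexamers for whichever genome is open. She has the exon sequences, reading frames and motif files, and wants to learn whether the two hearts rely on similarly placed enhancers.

Question 1. Why might the heat maps differ even if the biology is the same?

The plug-in changes motifs when it changes genomes. Many verified enhancers are rich in A and poor in C, whereas most zebrafish predictions are the opposite and favour amino acids depleted beside junctions. They will probably weaken or reverse the apparent enrichment, however accurately the reads define the exons.

Question 2. What should she do before drawing anything?

She should tally the bases in shared and species-specific motifs, then test each file against the exons themselves. Using exon halves, she regresses each amino acid's frequency on junction distance from codon 2 to codon 34. She scores its codons across all motif frames as (observed − expected) / standard deviation, using random sets with genomic codon frequencies. A credible file gives a negative rank correlation between scores and slopes.

Question 3. What if the fish file fails while the two species' slopes agree?

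She should draw both maps with the human hexamers, and again with the shared ones, checking each set's correlation first because their suitability in fish is unproven. The fish-specific motifs belong in a separate panel, since some might be real enhancers for weak splice sites.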